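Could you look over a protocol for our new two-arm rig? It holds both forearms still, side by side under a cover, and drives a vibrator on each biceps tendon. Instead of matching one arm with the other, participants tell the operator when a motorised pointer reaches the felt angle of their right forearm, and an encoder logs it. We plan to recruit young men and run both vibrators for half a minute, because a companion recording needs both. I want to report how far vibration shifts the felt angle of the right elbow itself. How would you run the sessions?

A figure taken straight from that layout would be expected to understate the right arm's own illusion. Biceps vibration makes an elbow feel more extended than it is, but with the forearms hidden, still and parallel, vibrating the left biceps too takes about 2–3° off the right arm's illusion, roughly a fifth. Your pointer relieves the left arm of giving the answer, yet that arm still influences the judgement. Here is how I would proceed.

1. Swing the left support outward until the left forearm is perpendicular to the right, keeping its elevation. This is the change that matters most. It removes most of the left arm's influence, though a little may remain.

2. Leave the right forearm in front of the body. Support both forearms at 30° above horizontal, and extend the cover so that both stay hidden.

3. Set the vibrators to 70–80 Hz and about 1 mm.

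4. With both switched off, have the participant direct the pointer to the felt angle of his right forearm.

5. Start both vibrators and take another judgement 30 seconds into vibration.

6. With angles measured above horizontal, calculate the illusion as the unvibrated reading minus the vibrated reading. A positive value means that the elbow felt more extended.

7. Hold the left arm's posture constant across all conditions, so that a change of posture cannot pass for an effect of condition.

If you also need to know whether the left arm matters in your rig's original layout, keep the supports parallel and compare left vibrator on with left vibrator off, vibrating the right arm every time. Give each participant both conditions in random order, with rests, and recruit enough people to distinguish about 2° from zero.

For the figure you intend to report, lock the left support at a right angle before your first session.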